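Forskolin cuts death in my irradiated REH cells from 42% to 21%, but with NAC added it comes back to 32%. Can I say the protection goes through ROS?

Not yet. The result fits a partial role for ROS, but NAC could simply be killing some cells on its own. The deciding comparison is irradiation plus NAC without forskolin. If that gives about 53% death, forskolin still saves 21 points and NAC has just shifted the baseline. If it stays near 42%, NAC really has halved the protection.

To make the claim, I would do the following:

1. Run all eight combinations of radiation, forskolin and NAC in at least three independent experiments, and test the forskolin by NAC interaction in the irradiated cells. Use fresh NAC at pH 7.4, since acidity alone can add death.
2. Show that forskolin raises ROS in the first few hours and that NAC prevents this, using CellROX or a similar probe on gated live cells.
3. Reproduce the reversal with an unrelated antioxidant, such as PEG-catalase or MitoTEMPO, because NAC also changes thiol chemistry more broadly.
4. Check that forskolin still induces phospho-CREB with NAC present, to show that cAMP signaling is intact.

For now, you can write that "death in forskolin-treated, irradiated cells was higher in the presence of NAC." If the checks hold, "protection is partly ROS-dependent" is justified.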